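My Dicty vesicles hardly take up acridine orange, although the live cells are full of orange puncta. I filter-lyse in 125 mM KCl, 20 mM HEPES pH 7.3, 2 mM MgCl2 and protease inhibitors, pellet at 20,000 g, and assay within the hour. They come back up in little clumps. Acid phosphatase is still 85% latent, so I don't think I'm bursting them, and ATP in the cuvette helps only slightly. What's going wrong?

I suspect the KCl lysis buffer. Above roughly 25 mM monovalent ions, Dicty vesicles can clump and lose acidity, probably by exchanging protons for cations while the pump is idle, and later ATP may not rescue them. Latency shows that the membranes retain an enzyme, but they can still leak protons. In order of likelihood:

1. The vesicles are aggregating and running down in salt. Lyse and spin in 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂, 1 mM fresh DTT and inhibitors, adjusted to pH 7.3 with Tris. Save the KCl for pumping assays in the cuvette, where chloride helps.
2. Pelleting and resuspension are making them leaky. Use the postnuclear supernatant directly, or spin for just 10 minutes and resuspend with a cut tip. Avoid iodixanol gradients, which can also cost acidity.
3. They lack ATP during the prep, so the gradient decays and actomyosin locks them together. Include 2 mM MgATP from lysis onwards.
4. The assay is underpowered. Use fresh, neutralised ATP with a creatine phosphate regenerating system and about 5 µM dye at 22 °C. Follow quenching of green fluorescence (490/530 nm), which is more sensitive than looking for orange.

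The salt effect doesn't hold in every lab, so test it. Split one harvest between KCl and sucrose, each with and without ATP, and assay before and after pelleting. Finish each trace with 10 mM ammonium chloride, because the rebound reveals the true gradient, including any dye taken up before you started recording.

If all remain flat, preload cells with FITC-dextran and follow endosomal pH through each step.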